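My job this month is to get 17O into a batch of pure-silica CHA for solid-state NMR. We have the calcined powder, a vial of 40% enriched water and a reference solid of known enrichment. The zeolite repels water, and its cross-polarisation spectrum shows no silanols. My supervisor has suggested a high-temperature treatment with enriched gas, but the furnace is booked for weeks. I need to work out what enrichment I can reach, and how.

I may not need the furnace. Water repellence and missing silanol signals do not stop exchange with liquid water. A little gets inside, and Si–O–Si bonds break and re-form at room temperature.

With water in excess, the final fraction is x = x0 + f(xw − x0), where f is the fraction exchanged. My x0 is nearly zero and xw is 0.40. A week's stirring should replace up to about half the oxygen in CHA, giving roughly 15–20% 17O. That guide rests on few preparations, so I will try a small portion. A second week may add little.

Agitation is my main choice. Stirring can create substantial silanol defects, whereas shaking should give about half the exchange with much less damage. I want a low-defect sample, so I will shake and aim for around 10%.

I will dry at 80 °C so that liquid water cannot swamp the spectrum, then compare mass-normalised, short-flip-angle 17O MAS intensity with the reference. Triple-quantum MAS will confirm framework incorporation. Diffraction and 29Si NMR will only tell me about damage. Afterwards the product stays dry, since ordinary water reverses the labelling.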